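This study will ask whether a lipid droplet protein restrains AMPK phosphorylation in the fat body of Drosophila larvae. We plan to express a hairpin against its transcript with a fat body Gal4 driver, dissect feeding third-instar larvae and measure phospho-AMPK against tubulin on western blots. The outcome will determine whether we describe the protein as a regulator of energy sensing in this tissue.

The customary analysis compares the knockdown with driver-only and undriven animals. Neither expresses a hairpin, so that analysis cannot separate loss of the protein from a general response to expressing the construct. In young adult male heads, hairpins driven by nSyb-Gal4 raise phospho-AMPK roughly two- to threefold even without a fly target. Whether larval fat body responds similarly has not been established, so we will start from the design that exposes the effect in heads and check it here.

1. We will cross the fat body driver to a hairpin with no fly target, matched to the knockdown's genetic background where possible. This is the primary reference.
2. We will also drive two or three hairpins against unrelated genes to estimate variation between lines, bearing in mind that they may have real effects of their own.
3. We will retain driver-only and undriven larvae to detect effects of the driver or insertion alone.
4. We will collect about six independent samples per genotype at the same stage, distribute all genotypes across the gels and normalize each phospho-AMPK band to tubulin.
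5. We will check for a nonspecific rise in this tissue by comparing the non-targeting hairpin with driver-only larvae.
6. For the main test, we will divide the mean knockdown signal by the mean non-targeting signal and report that ratio with its confidence interval, alongside the other control lines.

A lower transcript level by qPCR will confirm knockdown without showing why phospho-AMPK changed. Agreement with a second hairpin will not replace the main test, since both could share a nonspecific effect.

A rise within the spread of the driven controls will be reported as neither supporting nor excluding a role. If the knockdown lies clearly above them, we will call the effect probably gene-specific and proceed to an RNAi-resistant rescue.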